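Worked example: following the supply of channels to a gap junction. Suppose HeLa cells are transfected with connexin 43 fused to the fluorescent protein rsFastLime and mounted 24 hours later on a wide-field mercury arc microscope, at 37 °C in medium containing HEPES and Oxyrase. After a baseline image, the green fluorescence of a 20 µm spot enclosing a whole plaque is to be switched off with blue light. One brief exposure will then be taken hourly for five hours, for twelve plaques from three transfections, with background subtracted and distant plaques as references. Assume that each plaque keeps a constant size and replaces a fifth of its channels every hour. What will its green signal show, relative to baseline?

If darkened channels stayed dark and all replacements were fluorescent, I would expect about 20, 36, 49, 59 and 67% of baseline over the five hours. That depends on what the blue light actually does to this label.

Could green return without any new channels arriving? With a photoconvertible protein such as Dendra2, I would dismiss that, because conversion breaks the backbone irreversibly. But rsFastLime is a reversibly switchable Dronpa variant. Blue light isomerises its chromophore into a dark state, which relaxes spontaneously to the fluorescent state with a half-time of very roughly ten minutes. The experiment needs that state to last many hours, whereas several half-times will pass before the first image. Distant plaques cannot correct for this, since they were never switched off. Each blue imaging exposure will switch some molecules off again, but they too will recover between frames.

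Then I consider the medium. HEPES should do little besides buffering under such sparse illumination, but Oxyrase removes oxygen. That limits permanent bleaching, favouring complete recovery, and may also slow chromophore maturation in newly made protein. Nonfluorescent replacements could lower the later readings, depending on how well the chamber is sealed and how much mature connexin is in reserve. With only a fifth of the channels replaced in the first hour, this cannot mask the rebound.

I expect the plaque to be back near baseline at the first hourly image and to stay roughly there, perhaps sagging later, instead of climbing gradually to 67%. The recovery will mostly be old channels switching back on, so it will not measure supply. To see the 20% hourly replacement, I would irreversibly bleach a conventional GFP fusion or photoconvert connexin 43-Dendra2, leaving enough oxygen for maturation. Switching off a plaque in fixed cells would demonstrate the recovery that occurs without delivery.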